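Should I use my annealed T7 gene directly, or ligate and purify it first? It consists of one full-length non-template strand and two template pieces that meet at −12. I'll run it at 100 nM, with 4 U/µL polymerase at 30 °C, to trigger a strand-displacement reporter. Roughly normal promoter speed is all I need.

An unsealed join inside a recognition site can slow the enzyme that uses it, perhaps by weakening binding, so the question is a fair one. In a T7 promoter nicked at −12, though, the large penalty requires the break to be in the non-template strand, where it roughly doubles response times at 30 °C.

Your non-template strand is a single piece. The join is in the template strand, and at your position, temperature and concentrations, that arrangement performs close to an intact promoter. Ligation would add work for little expected gain. Anneal with the upstream piece at least equimolar to the other strands, and use the gene directly.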